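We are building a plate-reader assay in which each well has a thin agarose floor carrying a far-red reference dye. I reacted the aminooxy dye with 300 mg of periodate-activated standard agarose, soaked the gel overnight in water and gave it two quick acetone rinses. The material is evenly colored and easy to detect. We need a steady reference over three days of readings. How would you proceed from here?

Hold off on casting, because nearly all that color could be unattached dye, which would seep into the medium and shift your reference. Quick acetone rinses are inadequate, and even weeks in water can leave a substantial mobile share.

For your 300 mg, work away from light and dissolve the drained agarose fully in 40 mL DMSO for about 90 minutes. Add acetone until precipitation ends. Collect the solid on a solvent-resistant filter, rinse with 200 mL acetone and leave it overnight in 400 mL acetone. Filter, rinse with 100 mL water followed by 200 mL acetone, and air-dry for two days. Keep both the dissolution and the soak, since their separate contributions are unknown.

Your reader cannot distinguish bound from free dye, so borrow a confocal microscope to measure fluorescence recovery after photobleaching. Bleach several 10 µm spots in a recast 1.5% gel and monitor them for about 500 seconds, and one for 1–2 hours. Divide the intensity regained by the intensity bleached away. Cast your plates only if this stays at zero within noise while a water-washed control recovers.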